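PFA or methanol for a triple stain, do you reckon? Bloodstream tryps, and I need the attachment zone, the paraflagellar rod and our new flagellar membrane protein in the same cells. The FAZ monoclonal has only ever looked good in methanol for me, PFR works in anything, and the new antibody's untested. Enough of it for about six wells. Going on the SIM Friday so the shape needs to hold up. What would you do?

I'd use a short, ice-cold PFA fix followed by methanol. The PFA holds the shape and flagellar membrane for SIM, and the methanol gives your FAZ epitope a reasonable chance.

Wash in ice-cold PBS with glucose, fix in suspension in 3% PFA at 0°C for 10 minutes, wash, and settle for 20 to 30 minutes on poly-L-lysine coated 1.5H coverslips. Give them 5 minutes in methanol at minus 20°C, then rehydrate in PBS and block, without letting them dry. Have cells and PFA cold before mixing: if your new epitope sits beneath the VSG, warmer fixation may crosslink the coat over it, and Triton won't reopen it.

Before spending any new antibody, try that with just FAZ and PFR, alongside methanol alone. If FAZ is weak, drop to 1% PFA for 5 minutes. Then use three wells to test the new antibody, at around 1:100, on cold PFA plus methanol, methanol alone, and cold PFA with 5 minutes of 0.1% Triton. Make them all triple stains so any winner can go on the SIM, leaving three wells for repeats.

Methanol alone is fine if all three stain and the flagellum looks intact, though the cells tend to flatten. If the two fussy antibodies need different fixes, use a tagged FAZ line in PFA if you have one, or image two pairs with PFR as the shared landmark.

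If FAZ and PFR are both mouse monoclonals, check today that you have isotype-specific secondaries.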